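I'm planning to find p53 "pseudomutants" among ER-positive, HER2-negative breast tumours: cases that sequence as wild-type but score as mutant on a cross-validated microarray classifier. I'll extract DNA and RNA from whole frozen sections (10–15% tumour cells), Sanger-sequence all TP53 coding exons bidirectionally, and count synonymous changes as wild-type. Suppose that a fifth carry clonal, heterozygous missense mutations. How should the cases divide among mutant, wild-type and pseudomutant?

The mutation starts on one of two alleles in each tumour cell. Extracting whole sections mixes these with 85–90% normal cells, leaving roughly 5–7.5% mutant alleles, assuming diploidy. PCR preserves that ratio. Sanger sequencing generally needs about 15–20%, so the mutant peak is left in the baseline. Reading both directions does not enrich it, and even loss of the wild-type allele would leave most cases below the limit. Nearly every true mutant therefore enters the wild-type group.

The RNA is also diluted by stroma, but a classifier sums many genes, and proliferation transcripts can stand out against quiet normal tissue. Some missed mutants will thus score as mutant and be labelled pseudomutant, while the rest will pass as wild-type. Cross-validation does not establish how they will divide at this purity.

The sequenced mutant group should consequently be near zero, instead of 20%. Up to about a fifth of all cases could become false pseudomutants, mixed indistinguishably with genuine ones and classifier errors, with the remainder called wild-type. Identifying real pseudomutants requires deep targeted TP53 sequencing validated to about 1–2% allele fraction, ideally with microdissection to enrich tumour for both DNA and RNA.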